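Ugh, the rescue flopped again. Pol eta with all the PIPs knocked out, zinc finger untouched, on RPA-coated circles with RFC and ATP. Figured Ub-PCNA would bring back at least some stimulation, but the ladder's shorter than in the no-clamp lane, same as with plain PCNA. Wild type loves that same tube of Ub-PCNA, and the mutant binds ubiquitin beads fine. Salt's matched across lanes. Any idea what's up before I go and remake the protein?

Your protein is probably fine. Pol eta with no PIPs is expected to extend less with either PCNA or Ub-PCNA than with no clamp. The likely reason is that the loaded clamp, perhaps with RFC still attached, blocks the primer end. The zinc finger needs at least one PIP to give stimulation, however well it binds ubiquitin beads.

For a rescue, add back PIP1 or PIP3, the internal boxes near the catalytic domain. Either should give clear stimulation with Ub-PCNA, though little with plain PCNA. The C-terminal PIP2 alone rescues poorly.

To check the block, run the mutant with Ub-PCNA but no RFC, RFC alone, and Ub-PCNA plus threefold RFC dilutions, keeping wild type alongside. Recovery as RFC drops points to occlusion, and extra polymerase may help too. To separate clamp from loader, load Ub-PCNA, gel filter the circles to deplete RFC and ATP, then add polymerase. Expect baseline at best.

I'd only remake the protein if its no-clamp activity is well below wild type's.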